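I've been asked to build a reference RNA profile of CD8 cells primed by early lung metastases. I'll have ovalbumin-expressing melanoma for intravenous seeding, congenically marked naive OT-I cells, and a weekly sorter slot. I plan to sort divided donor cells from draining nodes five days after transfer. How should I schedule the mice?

"Early" could mean newly introduced or small but settled. Anything newly introduced carries the aftermath of its delivery, and a profile would record that too. If I transfer straight after seeding, dying tumor cells may stimulate priming, and I could label an injection response as the metastasis signature.

Small established nodules can supply enough antigen for activation while leaving most responders unable to make IFNγ. This needs neither nodal invasion nor progressive growth, and the good day 1 response is probably an artifact. Other labs' findings vary, so I'll check before sequencing.

I'll transfer on day 7, with day 1 recipients as a separately labeled control. A pilot will cover CD69 at 24 hours and IFNγ five days after transfer. I'll also test nodes for a melanoma transcript on days 7 and 12, since invasion could begin before I sort.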